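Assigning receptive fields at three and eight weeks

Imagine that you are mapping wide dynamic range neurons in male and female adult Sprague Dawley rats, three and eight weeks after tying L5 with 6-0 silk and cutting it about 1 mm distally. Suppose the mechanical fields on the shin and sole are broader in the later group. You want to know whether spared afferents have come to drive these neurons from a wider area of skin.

Just before recording, free the L5 stump and everything growing from it, and re-cut them at the original injury site. This abolishes evoked L5 responses, leaving fields that you can assign to spared afferents.

The first operation is insufficient because L5 axons find their way around the silk and back into the sciatic nerve. Conduction returns by two weeks. Their fields below the knee are sparse then and robust by four weeks, and they reach the paw at three to four. The connection lasts at least ten weeks, so both of your groups are affected, and continued regrowth could pass for expanding spared input.

Organize the work as follows.

1. To follow reinnervation of the sole, inject the paw subcutaneously with 10 µl of Fast DiI (5 mg/ml in DMSO) immediately after the initial transection. Check the L5 ganglion for labeled cells after the endpoint. Three-week ganglia are often unlabeled even though the nerve conducts, so never clear an animal on that basis.

2. On recording day, locate the regrowth with a dissecting microscope. Look on the ventral face of the nerve, just proximal to the ligature. Young strands are translucent, and older ones are whiter.

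3. Make the new cut through the stump and all regrowth, then map the fields. Confining your probe to L4 skin is no substitute, since that does not reliably exclude L5.

4. If you leave an animal uncut because you see no strand, finish with root recordings. Tease 30–50 µm filaments from across most of the L5 dorsal root and stimulate the sciatic nerve. Count its maps as spared input only if L4 responds and L5 does not.

5. Note which animals were re-cut. The procedure stops almost all ongoing L5 firing, and this might change how excitable your neurons are.

Prepare both groups identically, and compare field sizes with L5 interrupted in each.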